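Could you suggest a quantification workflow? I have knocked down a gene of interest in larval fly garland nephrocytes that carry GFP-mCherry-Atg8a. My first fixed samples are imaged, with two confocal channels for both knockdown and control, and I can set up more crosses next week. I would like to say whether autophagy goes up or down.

Measure the GFP intensity of each entire cell, and interpret a drop as more autophagy. Nephrocytes are highly degradative and seem to destroy this reporter soon after autophagy captures it. Induction therefore drains the signal, while a block lets it build up. The customary count of red-only dots is unreliable here, since large, distinct vesicles are lacking and mCherry is erratic, possibly because the cleaved tag aggregates. A threshold could even find the most dots in your blocked cells. Skip red/green ratios as well.

For next week's crosses, proceed as follows.

1. Give every genotype the same driver, rearing temperature and number of UAS transgenes, so that reporter production is comparable.
2. Alongside your knockdown, raise a neutral control, Tor RNAi for induction and Atg5 RNAi for inhibition. Tsc1 RNAi adds an indirect block.
3. Find settings at which the faintest controls exceed background and the strongest do not saturate, then lock them.
4. Trace cells in a consistent plane and record mean GFP minus background, without thresholding.
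5. Average within each larva by a fixed rule, such as its three brightest representative cells.
6. Compute relative GFP = larval mean / mean of neutral control larvae. A result below one points to more autophagy, and one above it points to less.
7. Run statistics on larvae. Start with five to ten per genotype and adjust to the effects your controls show.

Experience differs between labs, so confirm that Tor knockdown lowers GFP and that Atg5 and Tsc1 knockdown raise it. The index is only relative, and it also responds to cell size and protein synthesis. For an important result, check that plain GFP is unaffected, test whether Atg5 co-knockdown reverses any dimming, and look for autophagic vesicles by electron microscopy. Enlarged Rab7 compartments offer nonspecific support, while Nile Red helps exclude lipid droplets.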